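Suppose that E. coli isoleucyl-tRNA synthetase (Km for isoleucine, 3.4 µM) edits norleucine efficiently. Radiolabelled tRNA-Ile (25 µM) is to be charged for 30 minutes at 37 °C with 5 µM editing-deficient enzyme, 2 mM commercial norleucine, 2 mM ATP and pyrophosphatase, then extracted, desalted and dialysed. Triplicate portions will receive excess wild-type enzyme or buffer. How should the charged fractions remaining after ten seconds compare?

The editing-deficient enzyme attaches norleucine to tRNA-Ile but cannot efficiently remove it, so mischarged tRNA accumulates, helped by pyrophosphatase pulling activation forward. Extraction removes that enzyme, and desalting and dialysis remove ATP and free amino acid. The wild-type enzyme added afterwards can therefore hydrolyse the ester but cannot recharge the tRNA.

Because the label is on the tRNA, the assay does not identify the attached amino acid. Could trace isoleucine in the norleucine have been loaded instead? Its low Km means that it would be used preferentially, but it can only charge as much tRNA as there is isoleucine to supply. Filling 25 µM tRNA would require 1.25% contamination of the 2 mM norleucine. Norleucine is normally made by chemical synthesis from straight-chain precursors, so that much of the branched isomer is implausible. Even 0.05% would supply only 1 µM, enough for 4% of the tRNA. Once that was consumed, 5 µM enzyme would have the rest of the 30 minutes to load norleucine. At most, this would leave a small, slowly hydrolysed residue.

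Efficient editing with excess enzyme proceeds at very roughly one to tens per second, so ten seconds spans many half-lives. Spontaneous hydrolysis near neutral pH takes tens of minutes or longer.

The buffer portions should retain essentially all their starting charge, while the portions given wild-type enzyme should fall to near background, with only a few percent or less remaining.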